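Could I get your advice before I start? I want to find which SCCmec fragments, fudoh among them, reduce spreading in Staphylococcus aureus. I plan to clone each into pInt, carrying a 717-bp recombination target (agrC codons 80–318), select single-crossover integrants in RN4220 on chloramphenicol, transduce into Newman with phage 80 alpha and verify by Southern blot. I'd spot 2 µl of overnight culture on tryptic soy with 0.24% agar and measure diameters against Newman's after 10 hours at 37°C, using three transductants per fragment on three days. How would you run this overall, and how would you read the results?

Single-crossover delivery was devised for sites where an insertion is harmless, and it silently relies on the locus surviving intact. Integration duplicates the target, with the vector between the copies. A target containing one end of a gene can regenerate a complete copy, but a wholly internal target splits the gene.

Codons 80–318 are internal to agrC, which encodes a sensor kinase of about 430 residues. The upstream copy would lose much of its C-terminal ATP-binding domain, and the downstream copy would lack its start and N-terminus. The insertion would also separate agrA from its P2 promoter. Soft-agar spreading depends on agr-driven phenol-soluble modulins, which act as surfactants, so this disruption should remove most of the phenotype being measured. Independent transductants would all share the defect, and the Southern blot would simply confirm the damaging insertion.

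As planned, essentially every integrant should spread poorly against Newman, whether it carries fudoh, another fragment or nothing. Adding an empty-vector integrant would expose the artefact but leave almost no spreading for a fragment to suppress. Instead, replace the target with a neutral intergenic region, or use a site-specific vector at an established attachment site. First confirm that the empty-vector Newman integrant spreads like Newman and retains delta-haemolysin activity. Then run the proposed assay on equally dried plates from one batch, comparing each fragment with that integrant. Fragments that reduce diameter without impairing growth are candidate suppressors, and a start-codon or nonsense mutation can test whether the fudoh protein is responsible.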